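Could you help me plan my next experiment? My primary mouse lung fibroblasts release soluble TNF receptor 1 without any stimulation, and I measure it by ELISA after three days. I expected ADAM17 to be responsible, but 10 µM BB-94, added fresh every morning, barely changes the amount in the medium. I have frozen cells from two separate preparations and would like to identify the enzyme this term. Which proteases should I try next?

Shedding that builds up over days in resting cells can depend on ADAM17 and still largely survive BB-94 or GM6001, even at high doses renewed daily. ADAM17 therefore remains a candidate, and stable knockdown should decide the matter before you move on.

1. Prepare cultures with two independent lentiviral shRNAs against mouse Adam17, alongside non-targeting, empty-vector and untransduced controls. Transient siRNA may wear off before you finish collecting.
2. Start with one infectious unit per cell and magnet-assisted transduction. Allow 48 hours for expression, 48 for puromycin selection and 48 for recovery. Try about 1.2 µg/ml puromycin, adjusted by a kill curve.
3. Add fresh medium for 72 hours. Blot for ADAM17 at both ends of this period, watching for nonspecific neighboring bands.
4. Divide each ELISA result by cell number and calculate the fractional reduction as 1 − (knockdown ÷ non-targeting control). Use both preparations and at least three biological replicates.
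5. In parallel, express TIMP-1, TIMP-2 and TIMP-3 individually, with empty adenovirus as the control. Suppression by TIMP-3 alone fits ADAM17, although TIMP-3 has other targets.
6. Titrate the adenovirus and measure caspase-3 activity, since TIMP-3 can cause apoptosis within your collection period.

If both shRNAs lower the soluble receptor, keep ADAM17 despite your BB-94 result. You will have shown dependence, though not direct cleavage. Turn to other enzymes only if strong, confirmed depletion leaves release unchanged and the confidence interval excludes a meaningful fall. Weak depletion or disagreement between shRNAs settles nothing. Judge by the medium, because receptor on the cells need not rise.

The evidence for this drug failure is narrow and its cause is unknown. Include BB-94 and vehicle wells beside the knockdown to learn whether it applies to your fibroblasts.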